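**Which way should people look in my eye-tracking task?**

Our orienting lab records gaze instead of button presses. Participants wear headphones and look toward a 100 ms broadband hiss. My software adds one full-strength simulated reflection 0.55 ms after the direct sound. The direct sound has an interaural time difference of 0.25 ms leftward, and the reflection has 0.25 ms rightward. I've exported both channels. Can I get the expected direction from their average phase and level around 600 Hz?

**Best answer**

That calculation will say right, but you should expect mostly leftward looks.

Plot the left gain, 2|cos(πf(D+T))|, and the right gain, 2|cos(πf(D−T))|, over all frequencies f, using D = 0.00055 s and T = 0.00025 s. Your chosen band sits in a left-ear notch at 625 Hz. The right ear has its own near 1,670 Hz, and the advantage keeps swapping. Such level differences seem to have little net effect. If you shortened the delay to 0.25 ms, they would agree and draw the image toward the reflection.

Average phase also conceals a cue. Momentary timing tends to point toward the direct sound as each band swells, and toward the reflection as it fades.

To see this, gammatone-filter both channels over 0.2–1.5 kHz and take Hilbert envelopes and phases. Divide interaural phase by 2πf. Convert each envelope's slope to a z-score using its overlap statistics, then weight each instant by the product of both ears' 1/(1+exp(−z)). Average the weighted time-difference histograms over bands and about 100 noises, and inspect their shift and skew.

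This mechanism remains unproven, and gaze angles need separate calibration.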